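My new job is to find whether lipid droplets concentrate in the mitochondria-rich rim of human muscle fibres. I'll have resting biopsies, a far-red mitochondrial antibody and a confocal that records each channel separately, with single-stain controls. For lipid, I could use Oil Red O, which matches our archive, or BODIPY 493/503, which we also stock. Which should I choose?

Bleed-through is what everyone would ask about, but separate acquisition and single-stain controls let me deal with it. The harder issue is that I'm relating two spatial patterns. If a label has its own tendency to appear in one location, it will seem associated with anything else that lives there, in every specimen.

My mitochondria are already at the rim, and that happens to be where Oil Red O leans, perhaps because it colours membrane lipids and its background conceals droplets. I suspect I'd get an inflated association and mistake it for fuel stored beside its consumers. Matching the archive would only preserve the error.

Since Oil Red O can displace apparent triglyceride storage towards the periphery, I'll take BODIPY. After antibody labelling, including laminin, the fixed sections get 20 minutes in darkness, then imaging within about a day. I'll compare the centre with both 2 and 5 µm rims, and seek electron microscopy to confirm any enrichment, as BODIPY's own neutrality is unproven.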